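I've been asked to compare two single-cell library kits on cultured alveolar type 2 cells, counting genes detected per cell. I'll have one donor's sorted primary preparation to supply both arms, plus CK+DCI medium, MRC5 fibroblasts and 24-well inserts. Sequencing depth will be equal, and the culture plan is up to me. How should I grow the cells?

Donor variation would be most people's concern, but I have only one donor.

My instinct is to grow everything alike, which can be unfair when one group is better suited to the chosen conditions. That requires groups with different needs. With iPSC-derived cells in one arm I'd have them: MRC5 lowers their SFTPC and makes some KRT17-positive, so they'd go feeder-free for 7 days against the primary cells' 21.

But both my arms hold the same cells, and the kits only meet them after harvest. Culture can't favour either. I'll seed every insert together, with 5,000 primary cells and 50,000 fibroblasts, and feed on alternate days. On day 21 I'll pool them, sort live EPCAM-positive cells and divide the suspension between the kits.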